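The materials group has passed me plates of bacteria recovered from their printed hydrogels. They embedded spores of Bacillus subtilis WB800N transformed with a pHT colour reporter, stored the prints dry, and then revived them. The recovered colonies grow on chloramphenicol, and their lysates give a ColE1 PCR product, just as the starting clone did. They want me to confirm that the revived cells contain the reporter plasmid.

Extracting the plasmid and looking at it is the essential step. I will give restreaked isolates, the starting clone and untransformed WB800N 30 minutes in 1 mg/mL lysozyme at 37 °C, then miniprep them. Each sample goes on a gel, intact and restriction-digested, beside purified reporter. To count as positive, it must show free plasmid plus the whole set of expected fragments, while the untransformed sample shows neither.

Their existing evidence cannot settle this. The WB800 lineage carries a pBR322-derived plasmid within its genome, bringing along ColE1, bla, part of tetA and cat. In WB800N, cat is interrupted by neo, but its flanks survive. So the PCR should work on any of these cells, and the reporter's marker could have recombined into that region at the original transformation. That is why I need the starting clone too: I must not blame storage for losing something that was never free.

If my bands are faint, I can recover plasmids in E. coli and digest several, remembering that rare excised circles could mislead me. For future prints I will suggest KO7, which has no such remnants.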